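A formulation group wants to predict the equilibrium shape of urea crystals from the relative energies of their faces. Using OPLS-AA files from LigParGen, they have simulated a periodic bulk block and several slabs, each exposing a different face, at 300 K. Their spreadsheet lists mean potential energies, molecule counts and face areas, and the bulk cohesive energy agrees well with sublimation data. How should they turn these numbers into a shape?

A shape computed straight from this spreadsheet would probably describe faces that no longer exist. Cutting a slab of n molecules creates two surfaces of area A, so, neglecting entropy,

γ = [E(slab) − n·e(bulk)]/(2A),

where e(bulk) is the energy per molecule. The subtraction isolates a face only if slab and bulk share the experimental packing.

LigParGen's molecule-specific charges make it effectively a separate force field from tabulated OPLS-AA. Their strength is the likely reason its urea collapses into a dense amorphous solid. Disordered molecules still form strong hydrogen bonds, so cohesive energy can look right. Minimization crosses no barriers and also misses the collapse.

First compare the charges with tabulated values. Run both models for at least 10 ns at 300 K and 1 bar, using 5 × 5 × 5 cells with independently scaling axes. Reject any model whose molecules become disordered, even if immobile, and check for trapping using another polymorph and warmer runs.

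Then recompute bulk and slabs with the surviving model, and place each face at a distance from the center proportional to γ.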